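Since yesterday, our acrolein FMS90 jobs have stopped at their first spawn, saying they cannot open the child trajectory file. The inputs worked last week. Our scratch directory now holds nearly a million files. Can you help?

You have most likely hit a file count (inode) quota on scratch, since a million is a common limit. Each spawn needs new files, so a job can keep writing to existing ones and then fail at its first child, even with plenty of disk space free.

To confirm, try creating a few dozen empty files with touch in a failed job's directory, ideally from a compute node. "Disk quota exceeded" points to your quota, while "No space left on device" suggests the filesystem has run out of space or inodes. Check with your site's quota command, or lfs quota -u $USER followed by the scratch path on Lustre, and with df -i. Check group and project quotas too. An expired grace period on a soft limit would explain why this began suddenly yesterday.

Hold the queued jobs, then run du --inodes -d 2 on your scratch directory to find the worst offenders. Tar finished runs to another filesystem, because you may be unable to create the archive on scratch. Verify the archives before deleting the originals, and keep the restart and wavefunction files for unfinished runs. Aim to get well below the limit, and ask the administrators for a temporary increase if you need to run today.

If you can create files normally, check whether a scratch purge removed a directory the jobs expect, or whether permissions changed. Then check ulimit -n inside a batch job, though an open file limit is unlikely at the first spawn. If those are fine, run one job under strace -f -e trace=file and send the failed call to the administrators.

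Once it is fixed, take one job past its first spawn before releasing the rest, restarting from a checkpoint before the failure. To prevent a repeat, put temporary electronic structure files on node-local storage and have the job script archive each completed run.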